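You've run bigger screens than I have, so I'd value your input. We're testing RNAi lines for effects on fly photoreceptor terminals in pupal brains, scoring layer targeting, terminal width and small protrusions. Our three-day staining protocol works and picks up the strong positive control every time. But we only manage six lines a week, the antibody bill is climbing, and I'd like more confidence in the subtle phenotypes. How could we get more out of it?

I'd drop staining from the first pass and image native fluorescence from a bright membrane reporter, such as myr-tdTomato or CD4-tdGFP, built into your driver stock. Keep its copy number the same across lines, since membrane reporters may affect terminal shape. Fix for 20 minutes in 4% formaldehyde, wash, mount with spacers and image the same day. Save the three-day protocol for hits and for when you need layer markers.

Before switching, compare both methods on your negative control, strong positive and a known weak phenotype. The strong control doesn't show that you can detect subtle changes. Fixation can erase thin filopodia while leaving overall shape intact, as in adult s-LNv clock neurons. Pupal photoreceptors may fare better, so image the same terminals live and after fixation in a few brains of each of those genotypes. If protrusions are lost, score them in freshly dissected, unfixed brains and keep fixed samples for targeting and width.

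Sparse FLP-out labelling will make individual terminals much easier to measure. Stage pupae from white prepupae to within about two hours at a constant temperature, since protrusions change quickly with age. Score blind with a background-matched control in every batch, and treat each brain as the replicate. About five brains per line is reasonable for triage, then retest hits with ten or more and an independent RNAi line.

If native signal is too weak, try a dye-conjugated nanobody overnight. You can also titrate your current antibodies, stain in 10 to 20 µL volumes in Terasaki plates, and overlap batches so that dissection continues during incubations.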